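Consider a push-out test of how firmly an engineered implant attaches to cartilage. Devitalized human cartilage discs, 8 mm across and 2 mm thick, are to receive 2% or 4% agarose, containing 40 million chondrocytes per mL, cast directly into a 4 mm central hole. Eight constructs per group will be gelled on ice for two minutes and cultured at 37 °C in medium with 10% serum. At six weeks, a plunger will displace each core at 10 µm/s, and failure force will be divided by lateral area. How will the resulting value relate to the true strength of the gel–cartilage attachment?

The interface area is about 25 mm², so each 0.1 N of failure force represents 4 kPa. One concern is that the gels might swell differently and grip the ring by friction. With a rough modulus of tens of kilopascals and a friction coefficient near 0.1, adding even 1 kPa would require swelling strains of tens of percent. Agarose is nearly uncharged and keeps its cast dimensions closely in medium, so this is implausible. Newly deposited proteoglycan adds some pressure, but probably far too little to dominate.

Another concern is that something other than the interface carries the load or breaks. The core could crush, or outgrowing cells could bridge its faces. A short, wide core under a closely fitting plunger favours failure at the weak gel–cartilage boundary, however, and agarose keeps most cells rounded and confined. Either exception would be visible on inspecting the specimens.

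The value should therefore be a reasonable measure of average interfacial shear strength, suitable for comparing 2% with 4% agarose. As in any push-out test, it includes mechanical interlocking as well as matrix bonding and averages over uneven stresses, but differential swelling should not materially distort it.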